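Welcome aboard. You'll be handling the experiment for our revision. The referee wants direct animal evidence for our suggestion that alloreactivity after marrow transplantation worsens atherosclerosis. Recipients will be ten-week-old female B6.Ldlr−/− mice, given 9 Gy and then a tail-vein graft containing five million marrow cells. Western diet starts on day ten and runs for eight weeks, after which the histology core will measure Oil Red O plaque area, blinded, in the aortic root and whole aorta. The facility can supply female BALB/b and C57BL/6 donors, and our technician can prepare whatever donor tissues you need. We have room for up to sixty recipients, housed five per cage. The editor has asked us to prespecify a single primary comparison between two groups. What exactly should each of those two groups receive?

My first thought is BALB/b marrow against C57BL/6 marrow, allogeneic against syngeneic. But a monocyte entering the aortic wall several weeks later will be donor derived, so the plaques would be built by BALB macrophages in one group and B6 macrophages in the other. These backgrounds differ in inflammatory behaviour and susceptibility to atherosclerosis. Donor genotype could therefore mask or mimic an effect of alloreactivity. Labs have had mixed results on such a donor effect, but I still want the same marrow in both groups.

What would then supply the alloreactivity? BALB/b shares H-2b with the recipients, but a mature donor T cell will meet unfamiliar minor antigens on host cells and can respond. T cells developing from the graft in the host thymus should be largely tolerant. Mouse marrow contains few mature T cells, too few to rely on for disease but enough to blur a control, so I should deplete them and add a defined dose back. Whole splenocytes would bring B cells and myeloid cells too, so I prefer purified T cells.

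Female donors remove any male antigen issue, and donor LDL receptor expression is equal with identical marrow. Engraftment is less certain, because host cells surviving 9 Gy may persist more without donor T cells, so I'd check blood chimerism in both groups. Gut injury could also reduce intake of the Western diet and lower cholesterol, hiding an effect. That merits tracking weight and plasma cholesterol, though I can't predict it will happen.

I'd randomise thirty mice to each group, with both receiving 9 Gy and five million T-cell-depleted female BALB/b marrow cells. One group gets that marrow alone, and the other also gets purified female BALB/b splenic T cells in the same injection volume, with two million as my assumed dose for survivable disease. I'm confident in this primary comparison, and less sure of the ideal dose.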